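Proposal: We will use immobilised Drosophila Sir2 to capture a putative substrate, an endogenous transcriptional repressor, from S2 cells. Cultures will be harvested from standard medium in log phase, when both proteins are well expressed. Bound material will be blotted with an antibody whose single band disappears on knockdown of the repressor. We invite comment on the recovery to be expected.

Review: Antibody specificity, normally my first query, is settled by the knockdown. However, the design uses an enzyme to retrieve molecules that the same enzyme is free to act on beforehand. Where affinity depends on the group being removed, the cell may erase the very thing that allows retrieval.

I therefore suspect that recovery will be low despite ample input, and that the repressor could be wrongly rejected. Prior deacylation probably explains weak capture of Osterix by mammalian SIRT7, but one example cannot establish what happens in flies.

The applicants should find out by inhibiting sirtuins in the growing cultures, as lysis is too late to regain lost groups. A starting point is 10 mM nicotinamide for 24 hours, tuned against S2 viability and the repressor's level and acylation. Treated and vehicle cultures should each be tested on bait and tag-only resin without added NAD⁺. If the concern applies, the ratio of bound to input signal should rise with pretreatment.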